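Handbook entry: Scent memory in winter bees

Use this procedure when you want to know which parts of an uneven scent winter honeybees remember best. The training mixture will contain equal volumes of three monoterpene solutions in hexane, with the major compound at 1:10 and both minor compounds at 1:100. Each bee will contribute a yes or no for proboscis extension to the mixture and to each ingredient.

1. Check that separate bees can learn and discriminate each ingredient at 1:1000. Otherwise, failure to smell it could pass for failure to remember it.
2. Condition about 30 bees per mixture, giving each ingredient a turn as the major one and adding an equal-ratio group. This separates concentration from identity.
3. Present every ingredient unrewarded at 1:1000 first. This step matters most, since here only the major ingredient keeps pace with the mixture.
4. Continue to 1:100 and 1:10, briefly rewarding the mixture between tests throughout to maintain responding. Expect the ingredients to look alike in these rounds. Perhaps a strong odour gets a response out of a faint memory, or perhaps the added rewards strengthen memory for the minor ingredients.
5. In bees that never miss the mixture, compare each ingredient with it by McNemar's test, since responses are paired. Use 0.05/k for k comparisons.
6. Remember that all three trail the mixture at 1:1000 after equal-ratio training. Report unequal learning only if the ingredients differ among themselves.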